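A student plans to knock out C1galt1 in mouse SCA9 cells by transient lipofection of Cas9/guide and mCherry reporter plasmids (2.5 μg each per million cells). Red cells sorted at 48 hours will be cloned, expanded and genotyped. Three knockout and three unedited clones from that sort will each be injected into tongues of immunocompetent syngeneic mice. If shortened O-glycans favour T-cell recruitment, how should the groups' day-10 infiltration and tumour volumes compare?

Let's line up what each group has been through. Both received Cas9 and mCherry, passed the same sort and grew from single cells. We then ask whether anything besides C1galt1 is likely to track with genotype.

One candidate is lingering Cas9 or mCherry, since foreign proteins can attract T cells. But delivery was transient, and growing one cell to a million takes about twenty doublings, which dilutes away plasmid and protein. Persistent expression would require integration, which occurs in a minority of clones. Would that risk cancel between groups? Perhaps not perfectly, because edited cells may have received more DNA. Still, to mimic a consistent knockout effect, we would need expressing integrants in most knockouts and few controls. That is unlikely, and a Cas9 PCR during genotyping would readily check it.

We might also wonder whether the knockouts simply grow differently, since O-glycans affect adhesion and receptor signalling. That could alter the size of the volume difference, so we shouldn't attribute all of it to immune killing. It gives us no particular reason to expect the direction to reverse, and counting T cells per unit of tumour keeps size from distorting the infiltration comparison.

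So, if shortened O-glycans favour recruitment, we expect the knockout tumours to show denser T-cell infiltration at day 10 and, provided those cells are functional, smaller volumes than the unedited tumours. The unedited clones from the same sort are an appropriate comparison.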